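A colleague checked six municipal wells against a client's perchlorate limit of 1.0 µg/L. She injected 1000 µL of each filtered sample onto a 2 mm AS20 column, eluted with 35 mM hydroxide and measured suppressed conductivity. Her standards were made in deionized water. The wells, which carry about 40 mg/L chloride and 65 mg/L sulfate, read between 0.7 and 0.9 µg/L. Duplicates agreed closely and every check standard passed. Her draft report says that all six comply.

These wells probably exceed the limit. In so large an injection, ordinary chloride, sulfate, nitrate and carbonate form a broad peak, and perchlorate is distorted on its tail. Near 1 µg/L it can read 30–50% low, with greater losses at larger volumes and lower concentrations. Duplicates share the bias, check standards escape it, and peak height does not cure it. Laboratories differ in whether they see this, so she should test her own system.

1. Measure all the major anions and find a similar perchlorate-free water. Spike it at 1 and 5 µg/L, and inject 500, 750 and 1000 µL.

2. Divide each response by that of an equal deionized-water standard at the same volume. Choose a volume that gives 85–115% recovery with adequate sensitivity.

3. If none does, clean up the samples, since these levels leave little room for dilution. Rinse barium/silver/hydrogen-form cartridges with 15 mL of water, load at no more than 2 mL/min and discard the first 6 mL. Add calcium chloride beforehand if calcium is low or unknown, because the barium resin needs it. Require a resolution of at least 1.3 from neighbouring peaks.

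4. Carry blanks and low spikes through the cleanup, which can still leave results about 15% low. A reporting limit near 1.5 µg/L is realistic, so working at 1.0 needs its own validation.

5. Confirm borderline wells by matrix-matched calibration or mass spectrometry. High spikes and standard additions may understate the loss.

Meanwhile, she can divide each reading by the recovery for a comparable water, volume and level. If that is 60%, a reading of 0.8 means about 1.3 µg/L. Any borrowed recovery is provisional, and the report should say "probable exceedance, awaiting confirmation."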